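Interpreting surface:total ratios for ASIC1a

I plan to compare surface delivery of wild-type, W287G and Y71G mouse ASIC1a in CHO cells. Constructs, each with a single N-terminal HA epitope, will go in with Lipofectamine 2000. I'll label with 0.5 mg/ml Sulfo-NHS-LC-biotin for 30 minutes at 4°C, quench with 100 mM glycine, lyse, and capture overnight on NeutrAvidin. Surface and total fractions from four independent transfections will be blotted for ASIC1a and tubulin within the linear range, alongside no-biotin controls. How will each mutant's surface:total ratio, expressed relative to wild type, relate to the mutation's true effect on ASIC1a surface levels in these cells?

Your surface signal comes from ASIC1a whose lysines were reachable by a membrane-impermeant reagent. Neither substitution removes a lysine, and the large ectodomain offers many, with very little biotin needed for capture. A conformational change would have to hide most of them to mimic reduced delivery, which is unlikely.

If a mutant never reached the surface, you would see it in the total lane with only background in the pull-down. Leaky cells could supply a false signal by admitting reagent to the ER pool, and sticky misfolded protein could bind the beads directly. However, appreciable leakage should put tubulin in the surface fraction, and sticking would appear in the no-biotin controls, so you have both covered.

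The HA tag could also alter expression or trafficking. It is short, cytoplasmic and identical in all three constructs, whereas Y71 and W287 lie at the extracellular junction with the membrane domain. A shared effect largely cancels on normalising to wild type. To mislead you, the tag would have to affect the mutants differently, and there is no particular reason to expect that.

With clean controls, each relative ratio should track the mutation's true effect on the fraction of ASIC1a at the surface, in both direction and approximate size. A value of 0.4 means about 40% of the wild-type surface fraction. If totals are similar, it also means about 40% as much surface channel; otherwise, multiply by the relative tubulin-normalised total from the same blots.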